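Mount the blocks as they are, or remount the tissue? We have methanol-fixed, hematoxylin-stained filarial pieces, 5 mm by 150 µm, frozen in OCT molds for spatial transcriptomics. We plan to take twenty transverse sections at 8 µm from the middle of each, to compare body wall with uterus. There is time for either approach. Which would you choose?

Best answer: A hair-thin specimen inside a block does raise the question of whether aligning the block aligns the specimen. That becomes serious when a cut has to stay inside a narrow object over a long distance. In lengthwise sections of pieces like yours, a tilt of 1.7° leaves no complete section, which is why people re-embed them on OCT flattened on the chuck.

You are cutting across the worm, though. Each section only has to span 150 µm, and a degree or two makes the circle imperceptibly oval, with body wall and uterus both still in it. Remounting would gain you little.

Use the blocks as they are. Mount each with the worm end-on to the cutting plane, face it normally, trim to the middle and take your twenty sections.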